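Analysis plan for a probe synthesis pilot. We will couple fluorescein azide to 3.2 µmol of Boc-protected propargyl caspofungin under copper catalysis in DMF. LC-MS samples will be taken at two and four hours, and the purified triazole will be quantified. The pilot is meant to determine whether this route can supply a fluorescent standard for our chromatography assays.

An absent triazole peak in this system can reflect a missing copper ligand, even though the amines are protected. The same alkyne that gives nothing without one can couple in good yield with 2,2′-bipyridine. A ligand-free pilot alone could therefore make us reject a usable route.

The primary reaction will contain bipyridine from time zero. It will have 3.2 µmol of alkyne and 6.4 µmol of azide in 400 µL at room temperature. In the absence of settled loadings, we will begin with 0.2 equivalents of copper(I) iodide, 0.2 of bipyridine and 0.4 of sodium ascorbate.

Because laboratories disagree on the effect, a 20 µL reference reaction will match it in everything except the ligand. At each time point we will estimate conversion in both as the triazole peak area divided by the sum of the triazole and alkyne areas, using this only for comparison.

We will judge the route by the isolated yield of the primary reaction, and adopt bipyridine for production if it gives the higher conversion.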